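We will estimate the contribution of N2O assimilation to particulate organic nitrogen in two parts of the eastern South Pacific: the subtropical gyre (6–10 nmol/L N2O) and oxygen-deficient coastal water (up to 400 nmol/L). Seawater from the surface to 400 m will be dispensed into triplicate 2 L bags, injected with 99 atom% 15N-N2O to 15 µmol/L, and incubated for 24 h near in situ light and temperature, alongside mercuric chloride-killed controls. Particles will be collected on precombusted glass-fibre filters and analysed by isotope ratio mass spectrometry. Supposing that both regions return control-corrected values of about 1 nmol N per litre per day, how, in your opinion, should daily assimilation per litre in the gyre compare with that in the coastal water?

The killed controls account for abiotic labelling, and triplicate bags give a measure of precision. The main difficulty is the amount of tracer. Adding N2O to 15 µmol/L raises its concentration about 1,500 to 2,500 times in the gyre, and about 40 times in the richest coastal water. Both communities are therefore tested at the same, greatly elevated concentration, which erases the natural difference in substrate supply.

Would that change the comparison? The measured values would represent natural rates only if uptake were already saturated at 6–10 nmol/L. That would require an exceptionally high affinity, and there is no good reason to assume it. The plausible enzymes, N2O reductase and nitrogenase, generally have half-saturation concentrations for N2O in the micromolar range or above.

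If uptake is proportional to concentration up to 15 µmol/L, the measured 1 nmol N per litre per day corresponds to roughly 0.0004–0.0007 in the gyre and up to about 0.03 in the coastal water, in the same units. The coastal rate would then be as much as 40 to 70 times higher. Partial saturation would raise both estimates and could narrow the gap, and the two communities may have different kinetics, so these figures are only illustrative. Coastal depths with little N2O would also show much less contrast.

The study should include a concentration series in each region, extending as near to ambient levels as detection permits, with measured ambient N2O and tracer dilution included in the calculation. Until then, the results should be reported as potential rates and not used directly to estimate the contribution to particulate nitrogen.

In my opinion, the matching values show only similar capacity when N2O is plentiful. Actual daily assimilation per litre is probably much lower in the gyre than in the N2O-rich coastal water, plausibly by tens of times, with both well below the measured value.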